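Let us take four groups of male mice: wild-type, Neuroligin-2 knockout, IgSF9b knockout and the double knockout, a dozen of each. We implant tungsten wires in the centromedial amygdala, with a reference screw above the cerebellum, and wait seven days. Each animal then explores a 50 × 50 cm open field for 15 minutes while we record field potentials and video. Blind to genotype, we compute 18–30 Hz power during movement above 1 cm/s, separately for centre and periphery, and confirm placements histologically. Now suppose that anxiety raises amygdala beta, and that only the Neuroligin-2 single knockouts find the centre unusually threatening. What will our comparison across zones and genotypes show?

My first thought is that centre and periphery differ in how a mouse moves through them. The 1 cm/s threshold removes immobility, but it does not match speeds, and an anxious knockout might dash across the centre or creep into it. That error would not necessarily cancel between genotypes. Running does alter field potentials, and theta harmonics or muscle activity picked up by the reference could reach 18–30 Hz. To erase or manufacture the pattern, though, beta would have to depend steeply on speed, with a large zone difference in speed peculiar to one genotype. With the major contrast between rest and movement already removed, I expect a modest contribution. The video lets me check by comparing zones within matched speed bins.

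I also wonder about absolute power, since electrode properties, exact placement and the loss of an inhibitory synapse protein could all shift it independently of anxiety. Those factors are essentially the same in both zones for a given mouse, so a centre-to-periphery ratio should largely cancel them. Finally, the most anxious mice will supply the least centre data. That makes their estimates noisier, but averaging power over equal-length windows avoids a systematic bias, and even some tens of seconds contain hundreds of beta cycles.

On the stated assumptions, I expect a genotype-by-zone interaction, with the Neuroligin-2 single knockouts showing the largest rise in beta from periphery to centre, and centre power above that of the other groups. Wild-types, IgSF9b knockouts and double knockouts should show smaller, similar changes, so the double knockout will look normalised. Differences in the periphery should be smaller, though not necessarily absent. I would report the within-mouse ratio alongside absolute power, and I expect the pattern to survive speed matching.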